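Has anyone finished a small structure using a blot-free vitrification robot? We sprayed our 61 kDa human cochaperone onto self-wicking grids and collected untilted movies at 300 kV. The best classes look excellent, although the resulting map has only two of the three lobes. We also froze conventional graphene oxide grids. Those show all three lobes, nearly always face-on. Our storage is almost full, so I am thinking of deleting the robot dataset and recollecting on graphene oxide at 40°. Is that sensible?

Take the abundant two-lobed classes out of the robot dataset and run 2D classification on everything left, asking for more classes than before. Start from the original extraction so that your old rejects are included. Vary the class number and go around again until you stop finding new three-lobed views.

Your robot still leaves protein in a thin film with two air–water interfaces. If most molecules lose order in one lobe, they dominate the averages and the map, while any survivors get absorbed into those classes or scattered among junk. Those survivors could be your missing edge-on views, so keep the movies.

To judge the output, process the graphene oxide data on their own and compare similar projections to learn where lobe three appears. Accept a class when it shows that lobe together with secondary structure, regardless of population. Let those 2D choices define the intact set, as 3D classification can be worse at telling whole from partial molecules.

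Now compare the angular distributions. If they complement each other, combine the whole particles from both grids, eliminate duplicate picks and refine. Look for fuller coverage, more even directional resolution and the predicted number of helices. If lobe three gets weaker, prune the doubtful classes. Bear in mind that graphene oxide could also be steadying a naturally disordered lobe.

You may find the right views in insufficient numbers. In that case, collect more unsupported, untilted data, using micrographs = additional particles needed / observed intact particles per micrograph. Choose the thinnest occupied ice. Holey gold tends to offer more consistent usable area, though you should not count on a higher intact fraction. Recheck the yield if you change how you freeze.

The supporting evidence is slim, so count what you actually recover. If there are no whole particles, or they are all face-on, tilting is reasonable even at 61 kDa. It reduces signal, and the benefit ranges from substantial to none. Begin with a small batch at 30–35°, and commit only if it adds detailed views and improves the reconstruction.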